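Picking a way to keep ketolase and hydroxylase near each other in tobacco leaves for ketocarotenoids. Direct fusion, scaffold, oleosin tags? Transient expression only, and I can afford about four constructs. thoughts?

Go with a direct fusion, targeted to the plastid. Oleosin tags would send the enzymes to the ER and cytosolic droplets, away from their carotenoid substrate, and a scaffold needs more tuning than four constructs allow.

Assuming bacterial enzymes such as Brevundimonas CrtW and CrtZ, I'd build these in one backbone, with an RbcS transit peptide at the start of each polypeptide:

- Make a hydroxylase-ketolase fusion with a flexible linker of 15 to 20 residues.
- Make the reverse order too, since both are membrane proteins and may tolerate only one arrangement.
- Express the ketolase alone.
- Express the hydroxylase alone, so that co-infiltrating it with the ketolase gives your unfused control and lets you vary their ratio.

Use Nicotiana benthamiana if you can, infiltrating at an OD600 of about 0.3 per strain with p19 and keeping total Agrobacterium constant. Compare treatments within the same leaf on at least five plants, and harvest at five to seven days. Good patches often turn orange-brown.

Judge by HPLC, looking at astaxanthin as a share of total ketocarotenoids, and avoid ordinary saponification because it oxidises astaxanthin. A small epitope tag will help you distinguish better expression from a proximity effect. If the unfused pair does just as well, use that and put your next construct into β-carotene supply.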